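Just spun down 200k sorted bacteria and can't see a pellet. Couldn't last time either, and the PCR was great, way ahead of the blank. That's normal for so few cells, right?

Yes, that's completely normal. At roughly a cubic micrometre each, 200,000 bacteria amount to well under a nanolitre, and you generally need tens of millions to see a convincing pellet. Your last PCR suggests that your recovery is fine, so carry on the same way.

Spin with the hinge facing outwards so you know where the cells are, then pipette off gently from the opposite side, leaving 10–20 µl behind.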